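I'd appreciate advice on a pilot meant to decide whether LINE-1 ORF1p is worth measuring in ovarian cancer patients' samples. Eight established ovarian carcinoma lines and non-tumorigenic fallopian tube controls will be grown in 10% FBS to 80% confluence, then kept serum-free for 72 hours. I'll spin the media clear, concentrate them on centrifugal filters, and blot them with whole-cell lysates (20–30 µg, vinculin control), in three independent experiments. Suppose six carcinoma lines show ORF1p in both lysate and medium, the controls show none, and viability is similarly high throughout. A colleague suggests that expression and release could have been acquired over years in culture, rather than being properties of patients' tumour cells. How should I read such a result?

I picture a carcinoma cell through years of passage. Its methylation can drift, so LINE-1 could switch on. But to explain this result, that would have to happen separately in six lines while sparing the cultured controls. LINE-1 hypomethylation and ORF1p expression are also well-established features of ovarian carcinoma tissue, so the cell most likely brought expression with it from the patient. Culture may change the amount, but is unlikely to have created the phenomenon.

Then I follow it through serum withdrawal. Over hours its growth signalling falls, and over three days it may shed vesicles differently or die and spill its contents. High viability argues against extensive lysis, although a little could be visible after concentration. That matters for claiming active secretion, but hardly for this decision, since tumour cells in patients also experience starvation and die, releasing protein that can be measured.

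I would read the result as a sound reason to proceed: most of these lines express ORF1p, and it reaches their surroundings. I would move to patient tumour tissue, ascites and plasma with benign controls, using a highly sensitive immunoassay for plasma because dilution and clearance will leave far less than in concentrated medium.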